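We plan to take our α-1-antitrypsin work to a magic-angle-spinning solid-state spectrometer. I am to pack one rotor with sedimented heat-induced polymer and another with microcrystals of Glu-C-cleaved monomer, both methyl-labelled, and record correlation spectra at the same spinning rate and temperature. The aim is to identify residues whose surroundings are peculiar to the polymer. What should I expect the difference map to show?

Calling something peculiar to one sample assumes that the comparator is equivalent in every other respect, yet this comparator has been cut to make it resemble the sample. An imitation carries traces of how it was made, and subtraction displays those traces just as clearly as the differences being sought.

The trace here is an incomplete strand. Glu-C opens the reactive loop at P5–P4, so sheet A receives four fewer residues than it does on full insertion. In solution, two methyl clusters near the base of the sheet consequently move by up to 0.3 ppm. The molecule will be just as short in a rotor, so I suspect the same patches will appear, looking persuasively like an interface. I cannot promise their size or visibility, since linewidths will differ and crystal contacts may add shifts of their own.

The polymer needs a reference cleaved at P1–P1′, which means using chymotrypsin and sacrificing much of the protein to covalent complex. I will pilot an overnight digest at 37 °C with a 1:1.5 molar ratio of enzyme to antitrypsin, quench it, and see how much free cleaved monomer anion exchange returns. If I can fill a rotor, I will record both references, and shifts due to strand length should vanish against the chymotrypsin product. Otherwise I will make that three-way comparison in solution before calling any residue polymer-specific.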